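Anyone sequencing single nuclei would assume that abundant mitochondrial RNA means a damaged preparation, since nuclei have no mitochondria. But I read that dying tumour regions really do yield such profiles, and the customary cutoff discards many cancer cells. What I take from this is that a filter fitted to familiar specimens can erase a whole unfamiliar class.

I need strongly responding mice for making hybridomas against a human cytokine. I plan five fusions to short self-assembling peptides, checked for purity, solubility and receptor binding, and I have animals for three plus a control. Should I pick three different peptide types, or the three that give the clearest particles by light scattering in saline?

The second option admits only candidates resembling the textbook success, so any that work differently would vanish untested. Particle size would be my mitochondrial cutoff, and effective fusions that look small would be my discarded cancer cells. I could lose my best immunogen without knowing. Unlike the tumour researchers, I have no adjacent tissue to stain, so my independent evidence must come from the mice.

A fusion can read as monomeric by light scattering, even after size exclusion, and still raise much higher titres than unfused antigen. The reason is unsettled. I will therefore take three peptide types, including an apparent monomer if there is one, and use slower receptor dissociation only as a tentative preference. I will match dose and adjuvant to an unfused control, and choose spleen donors by their sera.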